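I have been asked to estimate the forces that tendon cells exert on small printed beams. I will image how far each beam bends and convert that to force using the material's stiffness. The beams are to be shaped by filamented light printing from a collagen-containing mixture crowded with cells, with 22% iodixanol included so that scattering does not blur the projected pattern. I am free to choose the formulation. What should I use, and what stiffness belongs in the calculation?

My force estimates need a solid beam with a known modulus. I cannot rely on warmed native collagen, since as little as 3% iodixanol keeps it from setting in the standard half hour at 37°C. Ordinarily I would set it first and try soaking a spare gel, but this job needs index matching during printing.

That calls for covalent crosslinking. I will combine 0.3% highly norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, and cure at 405 nm, starting at 525 mJ/cm². The incubator cannot substitute for the light, because collagen this heavily modified does not heat-set at all. I must also describe the beams as mostly gelatin, so that nobody reads my results as forces in native fibrillar collagen.

A neutral resin should cure to a storage modulus near 200 Pa, but that is only a planning figure. Prints lose about half their compressive stiffness after a day in buffer, so a fresh value would inflate my forces. I will light-cure the beams and use the stiffness measured on my own equilibrated prints.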